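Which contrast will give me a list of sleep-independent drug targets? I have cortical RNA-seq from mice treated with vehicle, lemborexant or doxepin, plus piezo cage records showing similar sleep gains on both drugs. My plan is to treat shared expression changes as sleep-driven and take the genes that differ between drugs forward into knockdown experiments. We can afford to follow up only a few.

No contrast can earn that label yet. Piezo scoring can count quiet, sedated wakefulness as sleep, particularly with doxepin, so your shortlist could contain the very genes that respond to longer sleep. Before funding knockdowns, record EEG/EMG under vehicle and both drugs on your original regimen. Require the confidence intervals for between-drug differences in total and NREM sleep to exclude any substantial fraction of the gain. Evidence on the error's size is too sparse to correct your records without this. Meanwhile, call the genes "differentially expressed between drugs" and keep duration as a candidate cause.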